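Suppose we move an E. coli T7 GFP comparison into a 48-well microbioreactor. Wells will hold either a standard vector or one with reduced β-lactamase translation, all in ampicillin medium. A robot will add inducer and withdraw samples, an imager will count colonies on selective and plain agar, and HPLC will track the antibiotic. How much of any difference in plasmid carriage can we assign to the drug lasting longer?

Every well contains ampicillin, so enzyme production and drug exposure always change together. Following the counts back to their source shows why that matters.

1. A plated volume contains N viable cells, of which a fraction R carry plasmid. Plain agar gives about N colonies, and selective agar gives about N × R × e, where e is the carriers' relative plating efficiency.

2. The count ratio therefore estimates R only when e is near one and empty cells die. Verify this for each vector. With pET15b, 100 µg/mL suits the standard marker and 20 µg/mL the weakened one, in agar and broth, although some backbones need less.

3. Define the gain with ampicillin as G(with) = R(weak) − R(standard). Write it as B + S, where B is the gain that would occur without drug in the well and S is the extra gain due to its presence.

4. One measured sum cannot determine two unknowns. Additional identical wells only refine the sum, and HPLC measures neither term.

5. In drug-free wells, S is zero by definition. Thus G(without) = B, and **S = G(with) − G(without)**.

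6. The layout follows: split each starter into wells with and without ampicillin and induce both sets. Add uninduced wells to check that loss requires expression.

7. Once plasmid-free cells dominate both cultures, both gains approach zero and reveal little. Sample six hours after induction as well as overnight, and earlier if both are already overrun.

For BL21(DE3) making superfolder GFP from pET15b in LB batch culture, the two gains are essentially equal, so S is about zero despite the longer drug half-life. B might reflect a lighter burden or better selection in the starter, and this subtraction cannot distinguish them.

Measure S under your own reactor conditions. Credit selection with a contribution if it is clearly positive, and report a gain independent of selection in the wells if the two gains agree.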